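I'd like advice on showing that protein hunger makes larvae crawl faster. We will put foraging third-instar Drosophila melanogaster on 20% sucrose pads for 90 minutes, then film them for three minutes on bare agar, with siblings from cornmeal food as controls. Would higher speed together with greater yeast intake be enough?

Add a water rescue and measure drinking. Transfer half of one sucrose batch to water and half to fresh 20% sucrose for 15 minutes, with matching rinses, then film them beside equally handled fed siblings.

Your treatment roughly doubles drinking, and water returns crawling to about normal without protein, so yeast appetite cannot establish the cause. Recovery confined to water points to water balance or sugar load, while recovery in both halves points to handling or time.

Plan to report the speed as likely involving thirst, with yeast appetite as a separate finding.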